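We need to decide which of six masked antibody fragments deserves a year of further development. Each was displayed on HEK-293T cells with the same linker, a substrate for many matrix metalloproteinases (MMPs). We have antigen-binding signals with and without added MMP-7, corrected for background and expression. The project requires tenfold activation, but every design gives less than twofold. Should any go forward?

Suppose intact molecules have relative activity m, and a fraction c is already cut. Baseline activity is c + (1 − c)m, so complete digestion gives activation of 1/[c + (1 − c)m]. With half already cut, even perfect masks give only twofold.

HEK-293T supplies MMP-2, -11, -15, -16 and -17, which can push c toward one. Marimastat leaves some activity, whereas disrupting all five genes can remove it. Experience elsewhere is mixed, so first test length-matched 3C linkers. If baselines drop, repeat the ranking in sequence-verified five-gene knockout cells before rejecting anything.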